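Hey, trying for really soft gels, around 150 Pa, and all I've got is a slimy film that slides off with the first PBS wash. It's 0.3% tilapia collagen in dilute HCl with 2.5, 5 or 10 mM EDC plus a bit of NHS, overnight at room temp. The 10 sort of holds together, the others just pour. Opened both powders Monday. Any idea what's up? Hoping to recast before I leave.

Sounds like too little EDC. In dilute acid, collagen doesn't form fibrils, so crosslinks alone hold the gel together. For 0.3% tilapia collagen, 10 mM is too little for a stable network, and 150 Pa needs roughly twice that.

For tonight, keep the collagen on ice in its HCl, around pH 3. Don't neutralize it, which promotes cloudy fibrils. Avoid Tris, acetate and phosphate, which interfere. Try 22 mM EDC with 2.2 mM NHS, plus 20, 30 and 40 mM EDC since lots vary. Keep NHS at one tenth the molarity, as higher ratios make stiffness less predictable. Dissolve both just before use in small volumes so the collagen stays near 0.3%. Cast straight away, at least 1 mm thick, and leave in a humid box at or just below 25 °C.

Keep a little of each in a tube to invert tomorrow, and wash the ones that hold by running PBS down the wall. The lowest dose that survives is your best candidate to measure, since 150 Pa will feel barely solid.

If a gel sets but slides off whole, use aminosilanized glass. If even 40 mM pours, spot some mix on a pH strip, since excess acid slows coupling, and try 25 mM MES near pH 5, stopping short of lasting cloudiness. Failing that, try a fresh collagen aliquot, ideally at 0.5%, as tilapia collagen is easily damaged by warmth.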